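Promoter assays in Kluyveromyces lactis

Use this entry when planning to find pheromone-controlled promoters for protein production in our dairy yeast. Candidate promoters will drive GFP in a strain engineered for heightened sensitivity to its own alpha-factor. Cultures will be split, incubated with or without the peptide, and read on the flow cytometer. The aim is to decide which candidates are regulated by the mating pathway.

1. Include a matched constitutive GFP strain. In sensitized S. cerevisiae, pheromone raises even constitutive reporter per cell by up to three- or fourfold. Changed cell size and shape is the leading explanation, ahead of slower reporter dilution or a cell-wide increase in expression. In K. lactis, anticipate a similar rise and test for it.
2. Run candidates, control and reporter-free cells in triplicate at zero and maximum dose. Subtract the corresponding reporter-free signal, since treatment can alter background.
3. Inspect the control first. If it is unchanged, ordinary ratios will serve. If it increases, they can exaggerate activation or conceal repression.
4. When it increases, try N = fluorescence/SSC-A per cell, followed by N(treated)/N(untreated). Side scatter gives an approximate reading of morphology.
5. Check that this brings the control close to one in every condition. Otherwise, try candidate raw fold change divided by control raw fold change.
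6. Verify small effects by reporter mRNA, as both calculations presume a comparable boost across promoters. Keep the candidates whose responses survive these checks.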